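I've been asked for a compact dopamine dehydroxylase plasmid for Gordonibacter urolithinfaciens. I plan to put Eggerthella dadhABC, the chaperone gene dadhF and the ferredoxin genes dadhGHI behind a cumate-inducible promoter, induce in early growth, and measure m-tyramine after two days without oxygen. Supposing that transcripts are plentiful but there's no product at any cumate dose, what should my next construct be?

Every gene in this design got there because I could tell a story about its job. That filter favours well-studied protein families, and can remove a vital component simply because it's unfamiliar. Driving the remaining genes harder is unlikely to fill such a gap.

My filter rejects dadhD, with its helicase domain, and dadhE, labelled hypothetical. Yet the natively regulated enzyme needs both in this host, just as it needs dadhF, dadhG and dadhH. Their mechanisms aren't established. Cumate may free me from the activator dadR, but I can't assume that it frees me from dadhD. I could spend months tuning expression of an incomplete system.

The next construct should follow what dopamine induces in the donor, so it will be all of dadhA–I, with dadR, dadS and native regulation. Labels mislead in both directions here, since the predicted anchor dadhC isn't needed, and similar-looking accessory genes from the catechin cluster don't work as replacements. Once LC–MS/MS shows m-tyramine, I'll rebuild the cumate version with dadhD–H intact, check that all five are transcribed, and measure its activity against the native construct.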